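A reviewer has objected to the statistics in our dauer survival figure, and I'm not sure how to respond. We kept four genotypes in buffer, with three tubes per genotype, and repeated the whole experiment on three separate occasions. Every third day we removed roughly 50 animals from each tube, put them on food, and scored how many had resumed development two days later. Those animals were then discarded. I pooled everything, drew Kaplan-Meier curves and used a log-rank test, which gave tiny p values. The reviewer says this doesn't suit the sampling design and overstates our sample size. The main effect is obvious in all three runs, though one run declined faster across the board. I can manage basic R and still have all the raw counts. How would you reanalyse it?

The reviewer is right: each animal was scored once, so you have proportions rather than survival times, and animals sharing a tube aren't independent.

1. Make one row per tube and day, with unique tube and sample IDs.
2. Fit a binomial mixed model in lme4: `glmer(cbind(recovered, failed) ~ genotype * day + run * day + (1|tube) + (1|sample), family = binomial, data = d)`. Centre and scale day, and make run a factor. This accommodates the faster run and overdispersion.
3. Compare genotypes with emmeans, and plot recovery by run with fitted curves.
4. As a conservative check, estimate time to 50% recovery per genotype per run, and analyse those twelve values with `lm(log(t50) ~ genotype + run)`.

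In your reply, concede the point and report effect sizes, confidence intervals and three independent experiments.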